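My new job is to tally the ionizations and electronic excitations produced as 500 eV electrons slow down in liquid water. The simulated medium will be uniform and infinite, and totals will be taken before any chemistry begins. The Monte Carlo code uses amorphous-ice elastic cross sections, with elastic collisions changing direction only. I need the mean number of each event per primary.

Do the ice values matter here? They would if I wanted thermalization distances, since they send slow electrons farther than radiolysis implies. Then I'd start with liquid elastic data and, as labs report different outcomes, benchmark both in my code.

But I'm only counting. An elastic collision here costs no energy, and there is no boundary to escape through. It moves the next event without altering which event occurs, and I stop before separation could affect recombination. My totals depend on the inelastic model. I'll leave the elastic tables alone and run the tally.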